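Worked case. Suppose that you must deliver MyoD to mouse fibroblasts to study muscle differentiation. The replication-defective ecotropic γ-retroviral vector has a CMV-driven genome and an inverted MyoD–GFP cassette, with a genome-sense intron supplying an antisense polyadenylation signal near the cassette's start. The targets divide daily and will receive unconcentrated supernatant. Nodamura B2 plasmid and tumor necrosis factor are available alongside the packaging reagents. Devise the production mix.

Although γ-retroviral vectors need dividing targets, these fibroblasts meet that requirement.

The real decision arises because two available measures act on one chain of events, one at its source and one downstream. Blocking the source leaves the downstream measure idle in its intended role, but free to disturb other things.

Here the chain runs from opposing transcription, through double-stranded RNA, to a cellular response that cuts yield. The intron breaks the first link, and B2 acts later. Reasoning alone cannot say whether idle B2 is harmless, but for this type of vector it is known to depress titer. One suggestion is that it occupies folded or dimerizing regions of the genome needed for packaging. Including it would leave fewer fibroblasts expressing MyoD, and differentiation would look inefficient.

Transfect only the transfer, packaging and envelope plasmids, and withhold B2. Nearly dark producers are expected. Titer at under 20% GFP-positive cells, looking for around a million to a few million transducing units per mL. Tumor necrosis factor at 10 ng/mL can help a CMV-driven genome, but leave it out here, because it would carry over in the supernatant and can suppress MyoD-driven differentiation. Should the basic mix yield poorly, examine the backbone for splice sites flanking the packaging signal, and switch to one that lacks them.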